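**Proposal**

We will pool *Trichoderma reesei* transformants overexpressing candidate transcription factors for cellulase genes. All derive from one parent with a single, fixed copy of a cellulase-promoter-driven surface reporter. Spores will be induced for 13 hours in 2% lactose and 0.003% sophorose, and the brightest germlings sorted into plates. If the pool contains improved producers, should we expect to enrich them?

**Review**

Variable reporter copy number is the obvious objection, but every clone inherits the same single copy.

The early measurement also gave me pause, since a mild test can conceal differences that need a harder one. Grey mould mutants with poor antioxidant defences look nearly normal on detached tomato leaves, possibly because those leaves resist weakly. Likewise, glycosylation or degradation libraries can resemble the parent as germlings, probably because those processes become limiting only with heavy secretion, and they call for protoplasts from 72-hour mycelium.

That problem requires a benefit that waits for the load. These candidates are transcription factors, which can act on the reporter's promoter early in induction, and germling sorting works for such libraries. I expect enrichment. Keep the 13-hour induction, collect the brightest germlings, and assay them in flasks as usual.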